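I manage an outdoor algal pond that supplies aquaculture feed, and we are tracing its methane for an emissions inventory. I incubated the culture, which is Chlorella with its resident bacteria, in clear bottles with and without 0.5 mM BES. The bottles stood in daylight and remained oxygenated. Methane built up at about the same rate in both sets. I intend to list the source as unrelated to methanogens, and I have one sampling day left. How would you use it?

Measure methanogens directly, by quantifying mcrA genes and transcripts in untreated bottles at the start and end of a fresh incubation. BES can stimulate methane production in lit, oxygenated lake water, sometimes many-fold, and might do so in your culture. Your matching rates could therefore conceal successful inhibition offset by extra production elsewhere.

If mcrA is undetectable with adequate sensitivity, a minor methanogen role is supported. If it is expressed, methanogens remain candidates. Until you know, write that BES had no detectable net effect, and leave the source unassigned.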